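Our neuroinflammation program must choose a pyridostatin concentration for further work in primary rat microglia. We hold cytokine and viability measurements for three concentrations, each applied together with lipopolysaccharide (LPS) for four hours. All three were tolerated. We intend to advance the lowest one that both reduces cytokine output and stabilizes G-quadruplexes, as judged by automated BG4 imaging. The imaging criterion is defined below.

Each concentration will be judged against vehicle after four hours in LPS-free microglia. It passes if mean BG4 intensity per nucleus, divided by the vehicle value, exceeds one in each of three independent preparations. Stimulated wells will not decide selection, because LPS delivered beforehand or concurrently can eliminate the staining increase, and we could discard a dose that works. Passing demonstrates stabilization without proving that it mediates cytokine suppression. This interaction has not been established beyond a mouse macrophage line, so we will check it by also imaging vehicle and each dose with LPS.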